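Some immune cells from mouse tumours carry proton currents of less than 100 picoamperes. At that scale, a little electrical leak distorts the voltage at which the current reverses. Insisting on the textbook value would probably disqualify many sound recordings.

Root biologists face a similar trap. DNA from a soil extraction kit can have dreadful optical purity scores and still work in PCR, so rejecting it on those scores wastes good samples. Both standards mistake a common trait of success for a necessary one.

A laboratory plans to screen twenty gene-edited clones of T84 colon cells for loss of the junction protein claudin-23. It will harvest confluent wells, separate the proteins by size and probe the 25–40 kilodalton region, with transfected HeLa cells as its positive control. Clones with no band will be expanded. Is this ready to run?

This plan also admits only one appearance of a positive, so other appearances will be overlooked. Band position stands in for reversal voltage or purity score. Although claudin-23 runs near 32 kilodaltons in transfected HeLa cells, the native T84 protein appears near 130, probably as a detergent-resistant cluster. Even unedited clones could pass as knockouts.

The transfected control cannot locate the native protein, and evidence for the higher position is limited. Before screening, the laboratory should probe an uncut membrane spanning 15–250 kilodaltons, comparing equally mature control cells with two independent knockdowns. Whichever band fades in both is the one a knockout clone must lose.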